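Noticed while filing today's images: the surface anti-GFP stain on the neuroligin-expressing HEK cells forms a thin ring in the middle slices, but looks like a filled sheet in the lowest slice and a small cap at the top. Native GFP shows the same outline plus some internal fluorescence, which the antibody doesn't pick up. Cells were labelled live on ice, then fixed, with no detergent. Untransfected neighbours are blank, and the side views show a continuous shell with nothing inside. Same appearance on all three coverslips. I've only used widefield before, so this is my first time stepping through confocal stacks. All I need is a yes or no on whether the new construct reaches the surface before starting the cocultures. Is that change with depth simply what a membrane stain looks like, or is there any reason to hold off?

Yes, the construct reaches the surface, and you can start the cocultures.

That change with depth is just what a plasma membrane stain looks like by confocal. The lowest slice lies along the flat membrane against the coverslip, so it appears as a sheet. The middle slices cut across the sides of the cell, giving a ring, and the top slice grazes the dome, giving a cap. Widefield blurs all of these together.

Antibody applied to live cells on ice can only reach externally exposed GFP, and your blank neighbours show that the binding is specific. The internal native GFP is expected from protein passing through the ER and Golgi, and its lack of antibody staining confirms that the cells stayed intact during labelling.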